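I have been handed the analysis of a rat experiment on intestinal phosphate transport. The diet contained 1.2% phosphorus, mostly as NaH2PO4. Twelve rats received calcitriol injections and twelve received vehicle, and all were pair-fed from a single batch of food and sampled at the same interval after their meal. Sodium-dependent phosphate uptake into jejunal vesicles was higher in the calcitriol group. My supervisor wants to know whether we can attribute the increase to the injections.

I should compare the groups as planned and attribute the difference to calcitriol. Dihydrogen salts cause trouble when one group gets more of them, because its food then becomes more acidic as well as richer in phosphate. In that case I would match diet pH with a monobasic and dibasic blend, and test the still uncertain role of acidity directly. Here, every rat ate equal amounts of one batch, so dietary acid cannot distinguish the groups. I will report the difference with its confidence interval and describe the diet in the methods.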